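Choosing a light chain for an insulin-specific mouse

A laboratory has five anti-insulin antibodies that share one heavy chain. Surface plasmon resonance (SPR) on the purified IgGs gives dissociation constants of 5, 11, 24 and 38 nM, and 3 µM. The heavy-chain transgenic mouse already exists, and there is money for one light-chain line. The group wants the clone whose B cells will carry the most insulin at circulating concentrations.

Make this choice on B cells. SPR marks the micromolar clone as a poor prospect, but the other four may change order as membrane receptors, even with monomeric antigen and equal receptor numbers.

Transduce each light chain into IL-7-cultured marrow from RAG-deficient, heavy-chain transgenic mice, including a nonbinding control. Stain surface immunoglobulin with a Fab and apply one narrow expression gate throughout. Titrate singly biotinylated insulin, including mouse insulin, from 0.1 nM to 10 µM, remembering that it self-associates at micromolar levels. Repeat with unlabeled insulin, detected by a noncompeting antibody after quick, identically timed washes. Occupancy is the background-subtracted signal divided by its value at saturation.

Next, load labeled insulin, add excess unlabeled insulin, and fit signal = background + amplitude × exp(−koff × t). The half-life is 0.693/koff.

Choose the highest occupancy near physiological concentration, supported by half-life, even if SPR disagrees. Evidence for such reversals is narrow, and their cause is unknown. Before making the line, transfer cells into the intended strain and stain for captured insulin about a week later.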